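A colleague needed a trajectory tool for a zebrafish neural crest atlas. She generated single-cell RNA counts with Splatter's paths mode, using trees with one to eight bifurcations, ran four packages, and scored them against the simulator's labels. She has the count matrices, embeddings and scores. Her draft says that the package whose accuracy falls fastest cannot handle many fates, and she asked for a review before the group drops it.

That conclusion is premature, because the larger simulations may not have the shape their labels claim. Splatter does not steer new branches away from old ones. As forks accumulate, unrelated segments increasingly lie close together, especially after dimensionality reduction. These short-circuits hurt some packages far more than others.

She should build a nearest-neighbour graph for each dataset and calculate the fraction of edges joining branches that share no branchpoint, both in normalized expression and in every embedding. This diagnostic is unvalidated, so she should also inspect plots coloured by true branch. Overlap everywhere points to the simulation. Overlap in one embedding points to that embedding, which may need more dimensions.

Next she should plot this fraction against bifurcation count, rank the packages only at levels where it stays low, and report the other levels separately. Finally, she should repeat the comparison with a differently built simulator such as PROSSTT, applying the same checks and fixing cells per branch. Her conclusion stands if the package still trails on well-separated trees from both sources.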